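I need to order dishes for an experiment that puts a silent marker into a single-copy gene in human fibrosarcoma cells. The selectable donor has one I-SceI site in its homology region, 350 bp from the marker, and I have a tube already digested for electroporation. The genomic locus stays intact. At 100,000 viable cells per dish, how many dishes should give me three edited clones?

Change the delivery before ordering. Digested donor can yield only about a third as many resistant colonies, and targeted clones may be so scarce that tripling the dishes won't help. Electroporate 10 micrograms of circular donor plus about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.

Move the site about 1 kb from the marker too, with homology on either side. At your present spacing, most targeted clones could lose the marker.

The number of dishes equals desired clones divided by the product of integration frequency, viable cells per dish, targeted fraction and retention fraction. Rough planning assumptions for the redesigned donor give 3 / (0.001 × 100,000 × 0.001 × 0.5), or 60 dishes.

Those assumptions rest on one cell line and locus, so first pilot circular donor with nuclease, digested donor and uncut donor alone, equalizing DNA with empty vector. Plate about 500 cells from each without selection to correct for viability. Later, confirm candidates by PCR across both junctions, loss of the unmodified product and sequencing.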